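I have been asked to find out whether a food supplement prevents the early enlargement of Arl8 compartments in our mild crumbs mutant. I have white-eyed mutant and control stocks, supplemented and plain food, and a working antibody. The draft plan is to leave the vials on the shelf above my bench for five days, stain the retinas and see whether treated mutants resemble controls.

Before I can test prevention, untreated mutants must have something to prevent. My shelf probably gets a few hundred lux, which may be about tenfold too little. The defect needs light and vitamin A, probably because rhodopsin turnover loads the lysosomes. On that shelf, every group might look alike, and I could credit the supplement for it. Failure in dim light is an inference, so I will put shelf vials beside brightly lit ones in my pilot design.

1. I will give both genotypes supplement or vehicle in the same carotenoid-containing food.
2. I will keep adults at 25°C for five days, with 12 hours at 2,100–2,500 lux, measured at the vials, and 12 hours of darkness. This allele stays intact for ten days on that cycle. Skipping the nights would make controls cluster too.
3. I will dissect about six hours after lights-on and stain all groups in parallel.
4. I will inspect untreated controls first for Arl8 rows near the rhabdomere bases. Missing rows with few clusters suggest too little light. Frequent large clusters suggest too much, or a leak at night.
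5. I will confirm intact mutant rhabdomeres with phalloidin.
6. I will outline longitudinal ommatidia in that channel, in slices at least 1 µm apart, and detect Arl8 spots at least five standard deviations above the regional mean.
7. I will average size and intensity per stack, divide by that experiment's untreated control mean, and combine stacks from each retina.
8. I will check that the untreated mutant's increase disappears in siblings kept dark.

Only when untreated mutants exceed controls can I judge the supplement. Even then, smaller compartments would not prove better degradation or protection from later degeneration.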